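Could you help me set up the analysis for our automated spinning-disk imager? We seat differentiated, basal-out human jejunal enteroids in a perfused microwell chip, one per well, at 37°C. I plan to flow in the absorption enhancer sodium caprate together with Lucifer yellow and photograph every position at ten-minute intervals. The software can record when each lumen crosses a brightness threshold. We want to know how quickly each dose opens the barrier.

Load the lumens before adding caprate, and time the loss of fluorescence. Enteroids in this orientation can actively concentrate Lucifer yellow, probably using BCRP on their inward-facing apical membranes. Your threshold would flag healthy specimens, while opened junctions would let accumulated dye escape.

Perfuse 100 µM dye in calcium-containing medium until brightness plateaus, starting with half an hour. Call that time zero. Introduce caprate or vehicle, keeping the dye present, and follow roughly 40 positions per condition for 90 minutes. Export R, the lumen's intensity over that of the neighboring bath, and plot R(t)/R(0).

Finish with 30 minutes of EDTA in excess of calcium and magnesium. Vehicle lumens should have held steady and should now fall toward bath brightness. Place your new threshold between the vehicle and EDTA retention values, and flag wells that never loaded as indeterminate.

Run a dye-free perfusion after loading too, since ongoing pumping can conceal modest leaks. Accumulation has not been consistent across laboratories, so devote your first chip to checking it, with and without the BCRP inhibitor Ko143.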